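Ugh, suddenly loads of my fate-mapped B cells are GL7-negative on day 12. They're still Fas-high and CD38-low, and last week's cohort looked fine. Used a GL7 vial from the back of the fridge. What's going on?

It's most likely the vial. Fate-mapped cells that are Fas-high and CD38-low on day 12 are almost certainly still germinal center B cells, and the one marker that changed is the one whose reagent you swapped. Old conjugates fade, and things at the back of a fridge can freeze.

The quickest test is to split leftover cells and stain with this vial and last week's, or a borrowed good one, at the same concentration. If only the good vial works, toss the old one. Meanwhile, look at the reporter-negative Fas-high CD38-low cells in today's files. If they lost GL7 too, that supports a staining problem. Capture beads can reveal a dead fluorophore, but bright beads don't prove the antibody still binds its target. GL7 is a rat IgM, so check that your beads capture it.

The next possibility is that the vial is fine but different. Read the label for concentration and conjugate, since biotinylated or unconjugated GL7 would look blank in your usual panel. If it's a tandem such as PE-Cy7, extra signal in the parent channel points to breakdown. If both vials look dim, compare detector settings with last week's and redo compensation with fresh single stains. Fate reporters are very bright, so GL7 dropping below zero only in reporter-positive cells suggests overcompensation.

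I'd only consider biology if the loss persists with good antibody and correct compensation. In that case, stain for Bcl6 or ephrin-B1 to confirm GC identity, and CD138 to exclude plasmablasts. Bcl6 staining buffers can wipe out reporter fluorescence, so prefix briefly in PFA.

Today's experiment is probably usable. Gate GC cells as B220+ Fas-high CD38-low and reanalyze last week's cohort the same way, leaving GL7 intensity out of the comparison. Just don't count the GL7-negative cells as memory unless they are also CD38-high.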